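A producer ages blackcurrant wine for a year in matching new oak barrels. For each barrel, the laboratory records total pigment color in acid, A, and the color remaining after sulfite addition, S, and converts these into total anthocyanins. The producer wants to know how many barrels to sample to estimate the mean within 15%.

The estimate is proportional to D = A − kS, where k is the assay's scaling factor. Its coefficient of variation is therefore

CV = 100 × √[Var(A) + k²Var(S) − 2kCov(A,S)]/mean(D).

Polymerization shrinks the denominator, so uniformly colored barrels can have CVs of 30–50%. Setting the 95% margin, t × CV/√n, to 15 gives n = (t × CV/15)², often dozens.

First, pilot HPLC or the pH-differential assay alongside this one on individual barrels. They can give 3–10%, for unknown reasons. Both ranges rest on limited grape wine evidence, so use your measured CV.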